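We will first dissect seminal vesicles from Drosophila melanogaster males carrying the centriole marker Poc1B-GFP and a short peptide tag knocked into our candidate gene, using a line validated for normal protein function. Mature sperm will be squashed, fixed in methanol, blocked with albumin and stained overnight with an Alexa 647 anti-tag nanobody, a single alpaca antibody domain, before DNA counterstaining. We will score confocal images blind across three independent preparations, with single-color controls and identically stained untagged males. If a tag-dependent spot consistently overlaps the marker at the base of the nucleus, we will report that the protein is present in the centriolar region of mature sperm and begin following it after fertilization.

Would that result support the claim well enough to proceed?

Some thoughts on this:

Could anything other than the tagged protein put a far-red spot at the base of the nucleus? Charged dyes and antibody domains can stick to dense structures, and albumin does not block every such site. But those structures are also present in identically stained untagged males. Sticking or autofluorescence would appear in both, so neither explains a tag-dependent spot scored blind. Light leaking from GFP or the DNA stain is similarly unconvincing, given the spectral separation from Alexa 647 and the single-color controls.

What might disappear during preparation? Methanol removes lipids and can let soluble protein escape, and the tightly packed sperm neck may hide an epitope even from a small nanobody applied overnight. Those effects would weaken a real signal. They would make an empty image hard to interpret, but the claim depends on seeing a spot and does not say the protein is found only there.

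Might squashing or fixation move protein onto the centriole? Material released from the vesicle wall would carry the tag, so the untagged control would not exclude this. Still, I would expect it to scatter over tails, heads and glass, varying from squash to squash. Repeated concentration at one marked site across three preparations is much more simply explained by the protein being there already. A functional knock-in also makes overflow from excess expression unlikely.

Is the optical overlap precise enough? Confocal resolution in the far red is roughly 250 to 300 nm laterally, comparable to a centriole's width. That cannot separate the centriole wall from its immediate surroundings, but the phrase centriolar region covers both. Seminal vesicles hold mature, individualized sperm, so the stage is right too. Whether the protein persists in the egg is a matter for the next experiment.

I am confident that the result described would support the claim as worded. Report the protein as present in the centriolar region of mature sperm, and proceed to following it after fertilization.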